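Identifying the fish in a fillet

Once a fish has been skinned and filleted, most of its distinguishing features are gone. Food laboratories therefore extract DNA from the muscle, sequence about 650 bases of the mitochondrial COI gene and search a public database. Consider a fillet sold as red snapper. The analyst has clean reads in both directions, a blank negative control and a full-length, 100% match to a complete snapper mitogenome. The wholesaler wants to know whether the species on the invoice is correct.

The match establishes that two sequences are identical. Whether the reference was correctly named is a separate question. If it came from a lookalike species, the analyst could approve a substitution or accuse an honest supplier. Neither the record's length nor a tighter identity cutoff prevents this.

Begin by listing the fish that could plausibly be in the product, including substitutes and synonyms. Note which lack references for each marker. These gaps are dangerous because a mislabelled record wins unopposed when the true species is absent. Obtain several independent sequences per candidate, ideally from whole fish identified by morphology, and sequence vouchers where none exist.

Then perform the central check. Cut all references, including mitogenomes, to the amplified region, align them with the sample and construct a bootstrapped maximum-likelihood tree for each marker. A usable reference falls among independently identified fish of the same name. Suspend any that join another species or stand far from their own until they can be verified.

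Among verified records, calculate distance as differing sites divided by compared sites. Thus, 13 differences across 650 sites is 2%. Choose cutoffs from the gap separating distances within species from those between species. Compare the fillet with every other record bearing the top hit's name, and distrust that hit if it alone is close.

Confirm with a second marker, such as cytochrome b, using records from different specimens, and with any surviving morphology. Hybrids and species that share mitochondria need nuclear markers. When appearance or origin contradicts the hit, examine the reference as well as possible contamination. Report a species if the evidence agrees. Otherwise, give a provisional name and retain the tissue.

An outlier may reflect misidentification, faulty assembly or a real lineage, and finding one says little about overall database quality. Assess the finished reference set using known fish that were left out of it.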